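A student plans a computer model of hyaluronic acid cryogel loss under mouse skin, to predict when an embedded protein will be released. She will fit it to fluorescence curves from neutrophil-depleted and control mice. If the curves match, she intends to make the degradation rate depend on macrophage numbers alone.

Antibodies that almost eliminate blood neutrophils leave around a sixth of those in this implant.

1. Would matching curves justify her model? No. Breakdown needs the phagocyte oxidase, and leftover neutrophils might provide enough activity.

2. What should she measure first? She should count neutrophils in and around both groups' gels, staining intracellular Ly6G to avoid masking.

3. What if some remain? She should test oxidase-deficient hosts and irradiation with marrow recovery. Both also affect macrophages, so she should keep both cell types as candidates in her model.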